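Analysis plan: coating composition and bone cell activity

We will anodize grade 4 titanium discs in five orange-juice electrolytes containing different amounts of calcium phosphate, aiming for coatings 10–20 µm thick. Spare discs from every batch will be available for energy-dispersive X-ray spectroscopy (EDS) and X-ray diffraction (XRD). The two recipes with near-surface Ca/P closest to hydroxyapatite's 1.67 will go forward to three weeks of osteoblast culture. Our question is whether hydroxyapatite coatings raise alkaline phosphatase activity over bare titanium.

Recipes will be selected using polished cross-sections. Such coatings can read several tenths higher in Ca/P from above than in section. Selecting on top-view spectra could therefore exclude the mostly hydroxyapatite coating and leave us culturing cells on one with none detectable.

We will record top-view EDS and thin-film XRD on the spares, then cut, mount and polish them. Each coating will receive three line scans at 12 kV and 5,000–10,000×, with three points per micrometer. Atomic Ca/P over the outermost 2 µm will set the ranking. Both views will be reported, in case polishing removes real surface calcium that the cells would encounter.

Does sectioning guarantee the right selection? No. Sections agree better with XRD overall, but their absolute accuracy is unestablished, and a mixed-phase coating can read low while containing hydroxyapatite. Diffraction will therefore have the final say on phase.

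We will culture cells on the two best-ranked recipes in which XRD confirms hydroxyapatite. If only one qualifies, we will compare that one with bare titanium.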